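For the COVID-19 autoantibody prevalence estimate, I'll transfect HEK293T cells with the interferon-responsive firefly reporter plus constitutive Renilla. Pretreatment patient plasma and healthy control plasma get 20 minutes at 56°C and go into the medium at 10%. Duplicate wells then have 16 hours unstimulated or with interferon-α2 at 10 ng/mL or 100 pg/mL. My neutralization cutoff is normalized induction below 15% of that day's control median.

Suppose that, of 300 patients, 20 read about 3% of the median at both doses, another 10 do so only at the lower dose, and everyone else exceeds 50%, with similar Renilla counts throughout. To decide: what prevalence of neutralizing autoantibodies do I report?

Your doses are roughly 500 pM and 5 pM interferon, while 10% plasma supplies around 7 µM IgG. A high-affinity antibody making up about one ten-thousandth of that IgG could match the high dose, and far less could handle the low one. Twenty samples blocking both doses and ten being overwhelmed by the hundredfold increase is therefore what a range of antibody titres should produce.

Since this is whole plasma, it is fair to ask whether something else suppresses the reporter. It would need to remove about 97% of the response after heating and tenfold dilution, while sparing Renilla. Heating disables complement, similar Renilla counts argue against toxicity, and pretreatment sampling largely removes drugs such as JAK inhibitors. Soluble interferon receptor should be at roughly tens of picomolar or less in the well, too little to sequester much interferon with nanomolar affinity. General inflammatory suppression should also give a graded spread, whereas you have nobody between about 3% and 50%.

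The patients' own interferon could raise the unstimulated baseline and compress fold induction. However, plasma levels of typically tens of pg/mL or less become a few pg/mL in the well, against at least 100 pg/mL added. Mimicking your positives would take a roughly thirtyfold baseline rise, which is unlikely and would be obvious in your unstimulated wells.

Report 10% (30/300, 95% confidence interval roughly 7–14%) with neutralizing autoantibodies against interferon-α2 at 100 pg/mL, including 6.7% (20/300, roughly 4–10%) who also neutralize 10 ng/mL. State that these are functionally defined in 10% plasma and apply to interferon-α2 in this cohort. IgG depletion or purification on some positives would formally confirm the antibody attribution, but I would not expect it to change those figures.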